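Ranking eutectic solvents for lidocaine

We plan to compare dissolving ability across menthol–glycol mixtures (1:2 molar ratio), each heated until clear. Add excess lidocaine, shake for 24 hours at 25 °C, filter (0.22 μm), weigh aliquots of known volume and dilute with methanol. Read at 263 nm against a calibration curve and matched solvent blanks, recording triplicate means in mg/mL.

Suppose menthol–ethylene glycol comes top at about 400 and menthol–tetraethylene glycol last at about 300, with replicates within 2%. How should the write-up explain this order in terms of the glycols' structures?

The write-up should not attribute this order to stronger interactions between lidocaine and ethylene glycol, because the order reverses when solubility is expressed as mole fraction. The ethylene glycol mixture holds more drug per millilitre, but the tetraethylene glycol mixture holds more per solvent molecule.

Units could only change the ranking if the solvents' molar masses differed enough to outweigh the measured gap, and here they differ almost twofold. With menthol at 156 g/mol, ethylene glycol at 62 and tetraethylene glycol at 194, the 1:2 mixtures average about 93 and 182 g/mol. Lidocaine is 234 g/mol.

For a rough estimate, take both saturated solutions as 1.0 g/mL. One millilitre of the ethylene glycol system contains 400 mg of lidocaine (1.71 mmol) and 600 mg of solvent (6.4 mmol), giving a mole fraction of about 0.21. The tetraethylene glycol system contains 300 mg (1.28 mmol) and 700 mg of solvent (3.9 mmol), giving about 0.25. Density differences of a few percent could narrow that gap, but neither they nor the 2% scatter are likely to restore the original order.

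The main structural contribution is therefore size: the smaller glycol puts many more solvent molecules in each millilitre. The fixed molar ratio also makes its mixture about 56% menthol by mass, against 29% for the longer glycol, so the comparison per volume changes menthol content as well as glycol structure. Tetraethylene glycol's ether oxygens and lower hydroxyl density may favour lidocaine on a molar basis, but these data cannot separate that from its greater size.

We should calculate densities from the weighed aliquots, convert every result to mole fraction and report both scales, describing menthol–ethylene glycol as the best for drug loading per volume.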